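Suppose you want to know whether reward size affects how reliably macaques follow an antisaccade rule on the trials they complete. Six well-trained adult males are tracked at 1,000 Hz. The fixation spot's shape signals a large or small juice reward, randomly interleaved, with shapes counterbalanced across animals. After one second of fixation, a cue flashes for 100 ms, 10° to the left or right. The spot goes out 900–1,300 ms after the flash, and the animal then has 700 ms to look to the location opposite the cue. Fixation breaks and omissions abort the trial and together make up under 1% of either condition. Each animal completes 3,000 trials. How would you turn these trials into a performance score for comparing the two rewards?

Think first about how an animal can fail here. It can look at the flash immediately, leave fixation during the delay, fail to respond, or go to the wrong place after the spot disappears. Only the last counts as an error on a completed trial.

That might worry us, because a reflexive glance at the cue is the classic antisaccade error, and here it becomes an abort. If reward changed those glances substantially, excluding them could distort the comparison. But all aborts together are under 1% in either condition, so restoring them could move the difference by only about one percentage point at most. Your question also concerns completed trials.

Could reward merely trade accuracy for speed? The animal has at least 900 ms to prepare and a generous 700 ms to respond, so the deadline should hardly censor anything. Any extra wrong choices from haste would be a real loss of reliability. Random interleaving spreads satiety and fatigue across conditions, and counterbalancing protects against shape preferences.

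Well-trained animals may perform near ceiling, but roughly 1,500 trials per condition give useful precision. At 90% accuracy, the standard error of one animal's difference is about one percentage point. Those trials still come from only six animals, so six is the sample size for generalizing. Errors may reflect forgetting the location as well as misapplying the rule, which affects the explanation you offer more than the score.

I would use the ordinary proportion correct. Count a trial as correct when the first saccade after fixation offset lands in a predefined window opposite the cue, using the same window for both rewards, and divide by all completed trials in that condition. Subtract small-reward from large-reward accuracy for each animal, then report the six differences with their mean and its confidence interval. I am confident that this score answers your question, although a very small effect may remain unresolved with six monkeys.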